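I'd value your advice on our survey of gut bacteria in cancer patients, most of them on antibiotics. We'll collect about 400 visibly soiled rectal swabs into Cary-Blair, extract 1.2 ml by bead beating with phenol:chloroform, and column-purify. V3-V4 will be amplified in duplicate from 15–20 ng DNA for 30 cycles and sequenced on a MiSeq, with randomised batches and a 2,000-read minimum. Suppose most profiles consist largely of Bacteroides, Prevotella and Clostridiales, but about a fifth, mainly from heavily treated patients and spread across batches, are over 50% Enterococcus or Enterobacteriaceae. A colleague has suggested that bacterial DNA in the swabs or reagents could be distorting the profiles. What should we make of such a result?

Let's put numbers on your colleague's idea. Swabs and reagents do carry bacterial DNA, sometimes from Enterobacteriaceae, but to supply half a profile it must rival the patient's bacterial DNA. Background is typically of the order of tens to thousands of genome copies per reaction, whereas 15–20 ng of bacterial DNA represents a few million. Even if 90% of our input were human, we would have a wide margin.

Could antibiotics erase that margin in the heavily treated patients? They might in an occasional swab, but ours are visibly soiled, and resistant organisms often reach high densities. We would also expect reagent background to follow batches and bring along water organisms such as Ralstonia or Sphingomonas. Instead, we see gut organisms tracking treatment across batches, just as expected when antibiotics remove competing anaerobes. Extraction blanks and 16S qPCR would settle any unusually weak sample.

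We should therefore read the result as real: most patients retain an anaerobe-rich community, and about a fifth have Enterococcus or Enterobacteriaceae domination associated with heavy treatment. Contamination is very unlikely to explain it. We should report this as relative abundance, since the percentages alone don't distinguish expansion of these organisms from loss of their neighbours.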